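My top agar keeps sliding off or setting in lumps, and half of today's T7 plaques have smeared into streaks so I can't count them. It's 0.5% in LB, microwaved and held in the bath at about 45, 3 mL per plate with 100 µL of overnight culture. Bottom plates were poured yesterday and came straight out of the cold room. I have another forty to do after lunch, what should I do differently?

Your cold, damp bottom plates are the likeliest cause of all three problems. Cold agar sets the overlay before it spreads, while surface water stops it gripping and carries phage into streaks. Get the forty out now and dry them at 37 °C for 30 to 60 minutes, unstacked and inverted with the lids ajar. Alternatively, give them 20 to 30 minutes open in a flow hood, then warm them. You want no visible moisture, but no wrinkling.

The lumps could also be incompletely melted or partly set top agar. Microwave it with the cap loose until no translucent specks remain when swirled, then equilibrate it at 50 °C with the water above the agar level. Look at a tube before pouring: lumps already there point to melting or the bath, while lumps appearing on the plate point to cold plates or slow handling.

Your volumes are fine. Dispense the 3 mL portions into warm tubes and take out one at a time. Add cells and phage, mix briefly, pour immediately and tilt to cover within a few seconds. Leave the plates level and untouched for 15 to 20 minutes before inverting. Try two first, and if the overlay still slips on a dry plate, go up to 0.7% agar.

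T7 plaques grow very quickly, so check after two to three hours at 37 °C and count while they are still separate. If you can't count this afternoon, leave them at room temperature overnight and read them first thing, including an extra dilution to give the plaques more room. Repeat this morning's streaked plates, as their counts won't be reliable.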